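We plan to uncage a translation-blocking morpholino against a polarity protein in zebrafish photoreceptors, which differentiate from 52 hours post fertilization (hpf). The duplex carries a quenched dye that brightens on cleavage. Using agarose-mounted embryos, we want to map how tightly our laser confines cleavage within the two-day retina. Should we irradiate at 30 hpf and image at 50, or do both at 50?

Blocking synthesis just before an event normally raises the question of what remains from earlier. Old protein can keep working and mask a knockdown, which is probably why photoreceptor polarity phenotypes require uncaging near 30 hpf, almost a day ahead, and why ten hours is insufficient.

That protein may well persist in your embryos too. But your signal comes from cleavage itself, and no amount of polarity protein changes where the light cuts the duplex. Irradiating early would test the optics of a younger eye and let growth distort the map. Irradiate at 50 hpf and image straight afterward, in the same mount.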